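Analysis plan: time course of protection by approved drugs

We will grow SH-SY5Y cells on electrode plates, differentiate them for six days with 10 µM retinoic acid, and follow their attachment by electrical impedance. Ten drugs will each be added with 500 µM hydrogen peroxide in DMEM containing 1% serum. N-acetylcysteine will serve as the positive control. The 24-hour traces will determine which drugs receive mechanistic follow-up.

The customary analysis eliminates drugs whose traces overlap the peroxide trace, which treats failure in one condition as general inactivity. In viability assays on differentiated SH-SY5Y cells, carnosic acid fails in low-serum DMEM but protects in Neurobasal/B27, where peroxide causes roughly double the loss. N-acetylcysteine succeeds in both. If impedance follows the same pattern, we would eliminate real protectants from apparently valid plates.

**Allocation.** One day before exposure, wells will be assigned equally to high-glucose DMEM with 1% fetal bovine serum or serum-free Neurobasal-A with 0.4% antioxidant-free B27, each with antibiotics.

**Exposure.** A short peroxide series spanning 500 µM will be applied for 24 hours with vehicle, drug, 5 µM carnosic acid or 1 mM N-acetylcysteine. Each medium will have vehicle-only, drug-only and cell-free controls.

**Outcomes.** Companion wells will supply WST-1 viability and LDH release. For each outcome and medium, protection will equal 100 × (drug with peroxide − peroxide alone) / (vehicle without peroxide − peroxide alone).

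**Main comparison.** Media will be compared at doses producing equal injury, with confidence intervals. Protection in either will qualify a drug.

**Later runs.** A persisting Neurobasal advantage for carnosic acid will send DMEM negatives to Neurobasal. Similar rescue in DMEM under stronger injury will mean keeping DMEM with more peroxide. Equal rescue at all doses will leave the original design in place.

A collaborator asks, "Can we count on this to catch everything, and what if even carnosic acid does nothing?"

We cannot. Edaravone and ebselen give primary mouse neurons some protection against peroxide, yet fail in SH-SY5Y cells in both media. Extra peroxide is also not a proven repair for DMEM. If carnosic acid fails in both arms, we will suspend exclusions, check its stock and the injury level, and repeat the run. Once it works, we will advance the protective drugs and record the rest as showing no protection under the conditions tested.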